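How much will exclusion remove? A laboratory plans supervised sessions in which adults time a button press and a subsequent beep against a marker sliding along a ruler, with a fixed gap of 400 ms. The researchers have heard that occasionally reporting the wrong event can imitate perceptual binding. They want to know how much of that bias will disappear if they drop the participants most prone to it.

No particular fraction can be promised. In online clock tasks with mixed delays, a wrong-event model describes roughly 20% of adults best, probably because they mix up the events. With supervision, a ruler and one delay, that figure is only a reason to look.

The bias is approximately the error rate times the gap, so 3% errors contribute 12 ms per event here. Averages cannot distinguish this from binding. Keep all trials, and compare each participant's count near the other event with the count equally far in the opposite direction. Then fit (1 − p) × the requested event's baseline density + p × the other's, each placed at its event's time. Compare this by AIC with no-shift and causal-inference models, person by person.

Dropping those whom the mixture fits best may also discard real binding. Its poorer showing afterward is partly guaranteed by the selection, and does not prove that the bias has gone. Simulate your design with 2–4% errors to see how often affected people are missed, and publish both the full and the reduced analysis.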